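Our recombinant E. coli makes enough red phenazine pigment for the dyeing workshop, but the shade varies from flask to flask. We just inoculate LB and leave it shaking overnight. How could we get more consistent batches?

Standardize aeration, inoculum and harvest time first. Oxygen is my best bet for the variation, because it affects both how much phenazine is made and its color, and "overnight" can cover quite different stages of pigment development.

- Start from a fresh colony off the same glycerol stock, grow a starter with antibiotic, and inoculate to an OD600 of 0.05. Repeated subculturing favors poor producers. Pigment yield can also fall without antibiotic in the main flask, though not for every clone, so compare with and without it before adding it to dye people will handle.
- Use identical flasks and closures, filled to one fifth, such as 50 mL in 250 mL, at 200 to 220 rpm.
- Hold one temperature, with 30 °C a reasonable start, and use one batch of LB. If the construct is inducible, fix the inducer dose and induction density.
- Compare 16, 24 and 48 hours once, then always harvest when the color has leveled off.
- Add 50 mM phosphate or MOPS at pH 7, since LB turns alkaline and phenazine colors can shift with pH.

To diagnose existing batches, spin out the cells, bring the liquids to the same pH and shake them in air. If they now match, pH or oxidation was responsible. If only the depth differs, dilute to the same absorbance at the visible peak.

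For the workshop itself, the easiest fix is to pool all the flasks, filter-sterilize, and store the dye cold and dark. Test a swatch the day before, keeping fabric, mordant and dyeing time fixed.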